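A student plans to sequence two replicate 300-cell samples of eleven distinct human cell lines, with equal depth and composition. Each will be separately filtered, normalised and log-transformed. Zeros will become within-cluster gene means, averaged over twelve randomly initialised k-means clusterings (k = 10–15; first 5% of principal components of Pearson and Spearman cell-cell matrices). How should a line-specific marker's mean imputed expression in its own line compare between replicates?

With roughly balanced composition, each sample contains about 27 cells per line. A marker's mean after imputation combines its observed nonzero values, which are retained, with the cluster means substituted for its zeros. A difference between replicates therefore requires either different measurements or substantially different cluster membership.

Separate processing could change the scale. Filtering alters the genes entering the correlations, normalisation ties each value to the rest of the library, and the logarithm's pseudocount makes low values sensitive to that scaling. With equal depth, equal composition and the same rules, however, these effects should be nearly identical. Only a barely detected marker is likely to survive filtering in one sample and be lost from the other.

The cluster range and random starts could also influence the filled values. Keeping 5% of the components leaves about 15, enough for the ten dimensions needed to distinguish eleven groups. At k = 10 at least two lines must share a cluster, while larger values split some lines. Splitting does little harm because cells still borrow from their own line. Merging with one nonexpressing line roughly halves the substituted value, but only for that run and only for the zeros. As a rough illustration, if 30% of a marker's values are zero and its line is merged in two more of the twelve runs in one replicate, its final mean shifts by about 2%. A large discrepancy would require persistent merging in only one sample, which is unlikely for distinct lines.

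The marker's mean imputed expression in its own line should therefore be closely similar between replicates, with no systematic direction of difference. Imputation will raise both means above their unimputed values wherever zeros occur, and the remaining disagreement should mainly reflect sampling about 27 cells, with more scatter for weak markers.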